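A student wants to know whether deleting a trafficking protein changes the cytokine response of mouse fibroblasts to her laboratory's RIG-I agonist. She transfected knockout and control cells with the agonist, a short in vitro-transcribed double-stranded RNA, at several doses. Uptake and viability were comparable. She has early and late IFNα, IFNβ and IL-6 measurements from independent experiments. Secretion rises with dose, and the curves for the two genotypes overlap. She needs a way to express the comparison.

The stimulus is purified RNA, which supplies no viral proteins. Misleadingly equal interferon is a concern with wild-type Sendai virus, possibly because of its C and V antagonists, although the mechanism is unsettled. Her cells met no virus, so the ordinary comparison applies.

Each measured concentration is the product of cell number, secretion per cell and a factor shared by that day's samples, which includes medium volume and transfection performance. Dividing by viable cell number removes the first term. Dividing knockout by control from the same day removes the shared factor. What remains is the effect of genotype:

R = (knockout concentration / knockout cell number) / (control concentration / control cell number).

Because these effects multiply, take logarithms. For each cytokine, dose and time, calculate the mean m and standard deviation s of ln R across n experiments. The 95% interval is exp(m ± t × s/√n), using Student's t with n − 1 degrees of freedom.

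If the intervals lie tightly around one, she can report that these responses to the agonist do not need the protein in these fibroblasts.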